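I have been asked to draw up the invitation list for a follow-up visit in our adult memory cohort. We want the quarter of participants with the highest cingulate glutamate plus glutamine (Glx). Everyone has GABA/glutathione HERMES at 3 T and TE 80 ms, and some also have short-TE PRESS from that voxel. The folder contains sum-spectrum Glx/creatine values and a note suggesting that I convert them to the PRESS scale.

My list depends entirely on rank, and multiplying by a conversion factor would invite exactly the same people. The real question is whether HERMES orders them as PRESS would, and often it does not.

The sum looks reassuring because nothing is subtracted. Still, in adults I should expect its SD/mean to be around 20–25%, against 10–17% for the GABA difference spectrum. It can also move with linewidth, so I might be selecting partly on shim quality. The tighter difference estimate is not necessarily accurate either.

Reports from other groups conflict, so I will let our paired scans decide.

First, I will calculate each measure's SD/mean and correlation with linewidth, separately by scanner. Next, I will compare each HERMES estimate with PRESS using a consistency intraclass correlation and a Spearman correlation controlling for linewidth. I will also regress paired percentage differences on pair means to look for proportional bias.

Unless consistency exceeds about 0.75, I will request PRESS for everyone else. Failing that, I can offer only an exploratory list from the difference spectrum, flagging names that change under the sum.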